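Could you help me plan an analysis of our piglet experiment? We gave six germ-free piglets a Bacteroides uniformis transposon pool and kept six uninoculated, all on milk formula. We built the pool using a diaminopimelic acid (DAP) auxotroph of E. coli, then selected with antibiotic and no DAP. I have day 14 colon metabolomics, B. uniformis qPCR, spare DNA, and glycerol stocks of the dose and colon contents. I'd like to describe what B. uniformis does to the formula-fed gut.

Start by finding out whether the piglets also received live E. coli. Withholding DAP does not guarantee that the donor dies, and your qPCR only answers whether B. uniformis is there.

Spread a counted portion of the dose on plates with and without DAP, and incubate them in air. No colonies from N library cells puts the culturable donor fraction below about 3/N with 95% confidence. A large dose could therefore still have contained a few.

That makes testing the piglets essential. Send your spare DNA for shotgun taxonomic profiling, including the uninoculated animals, extraction blanks and a sample spiked with donor. Follow up any E. coli signal with donor-specific markers and culture from the colon stocks. There is too little evidence on carryover rates to predict your result.

If you detect B. uniformis alone, proceed and state your detection limit. If you find both organisms, give both loads and present the metabolomics as a mixed exposure. I would then repeat the key comparisons with a verified donor-free pool before crediting anything to B. uniformis.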